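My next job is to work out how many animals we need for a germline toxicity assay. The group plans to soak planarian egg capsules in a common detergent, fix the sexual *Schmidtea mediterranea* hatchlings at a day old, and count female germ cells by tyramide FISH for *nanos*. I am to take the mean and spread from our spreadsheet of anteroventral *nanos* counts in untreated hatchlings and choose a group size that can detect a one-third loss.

I need to settle the endpoint before calculating power. At this age, roughly six in ten anteroventral *nanos* cells show no *piwi-1*, the germ cell and neoblast marker. If exposure removed a third of the double positives and left the rest alone, the *nanos* total would fall by only about 13%. An assay sized for a 33% drop in that total could easily miss it.

So I'll ask for untreated day-old hatchlings stained for both transcripts with our protocol. I'll check that neoblasts in the same planes have clear *piwi-1*, read each channel separately, and calculate the fraction of *nanos* cells carrying both. I won't use *klf4l*, which overlooks almost half of the female double positives.

I can try multiplying the spreadsheet mean by that fraction for a provisional baseline. That won't tell me how double positives vary between animals, so the spread must come from direct counts.

If many cells lack *piwi-1*, I'll size the assay on double positives and have *nanos*-only cells recorded separately in every treatment group.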